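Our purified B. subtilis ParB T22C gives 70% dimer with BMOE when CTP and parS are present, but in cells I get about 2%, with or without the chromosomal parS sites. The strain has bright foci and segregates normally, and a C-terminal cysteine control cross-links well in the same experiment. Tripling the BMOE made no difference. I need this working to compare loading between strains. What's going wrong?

Probably nothing. T22C reports whether the N-terminal gate is closed right now. In cells, CTP hydrolysis presumably outpaces closure, leaving much of the ParB in foci with an open gate, so expect near-background dimer with or without parS. Your C-terminal control shows that the chemistry works, since that domain stays dimerised regardless.

Don't compare strains using the 2%. Blocking hydrolysis with E78Q or E111Q gives a strong band, but won't rescue the comparison, because these clamps also close without parS and spread differently.

Use ChIP-qPCR instead, keeping normal hydrolysis and ideally using anti-ParB serum, since tags can reduce enrichment. Measure percent input at each parS site, a few flanking positions and a distant locus, with your parS deletion as the baseline. Check expression against wild type in each strain. For totals, integrate background-subtracted ChIP-seq signal across each whole enriched region, ideally with a spike-in, because peak height confounds amount with spreading. Treat the result as relative occupancy, and check it against the fraction of fluorescence in foci.

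If you also want the conformation, use R105C/H133C, which gives a faster intramolecular band for open ParB and slower dimers for closed ParB. Move any N-terminal tag that could obstruct the gate. Treat chilled cells promptly with 0.5 mM BMOE for 15 minutes on ice, then quench with excess 2-mercaptoethanol before lysis. Expect mostly the open band, with E78Q as your closed control.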